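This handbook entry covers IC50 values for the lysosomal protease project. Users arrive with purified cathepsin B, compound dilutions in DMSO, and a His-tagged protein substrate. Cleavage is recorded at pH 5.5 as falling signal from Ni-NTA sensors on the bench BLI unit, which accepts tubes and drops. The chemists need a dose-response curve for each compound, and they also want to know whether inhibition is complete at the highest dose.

Collect every rate in a 4 µL drop, directly after a drop wash. In a 250 µL tube at this pH, substrate detaches without being cut. Left uncorrected, that loss puts a false floor under the curve, so a complete inhibitor looks partial and its IC50 can be distorted.

1. Prepare all solutions in one chelator-free reaction buffer, and equalize DMSO across enzyme samples. Choose an enzyme concentration at which rate is proportional to enzyme, so that slopes reflect remaining activity.
2. Set shaking to 2200 rpm and record 30 seconds in a buffer tube to establish zero.
3. Load from a 4 µL drop, starting with 14 µM substrate for 60 seconds. Reach the same saturated level each time, because loading affects rate.
4. Rinse for 60 seconds in a 250 µL tube to remove surplus protein. Do not wait for a plateau.
5. Rinse for 30 seconds in a fresh 4 µL drop containing the matching DMSO concentration. This gets the vessel and solvent shifts over with. The trace should become level, probably because detached substrate now rebinds.
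6. Exchange the drop for 4 µL of enzyme preincubated with compound. Untagged products still depart, so the decline reports cleavage. Stay below about five minutes per drop to limit evaporation.
7. Calculate v = −Δsignal/Δtime over the linear region, about 2 to 10 seconds.
8. Run buffer alone and fully inhibited enzyme in the same way. Both should be nearly flat. This behavior is documented only for short runs under limited conditions, so change the capture chemistry if yours keep falling.
9. Compute percent activity as 100 × (v − v_blank)/(v_uninhibited − v_blank), using drop blanks only. A tube blank would overcorrect.
10. Fit percent activity against log concentration to obtain the IC50 and lower plateau. Get Km and kcat from another assay, since substrate concentration on a surface is poorly defined.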